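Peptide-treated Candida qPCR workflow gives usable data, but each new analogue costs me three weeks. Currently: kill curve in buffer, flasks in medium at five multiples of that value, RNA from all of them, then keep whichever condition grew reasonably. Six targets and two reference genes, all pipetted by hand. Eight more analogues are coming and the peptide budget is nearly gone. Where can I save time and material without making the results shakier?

The biggest saving is to choose the dose before growing anything for RNA. Buffer killing predicts activity in medium poorly, even among close analogues. A salt-sensitive one may need many times its buffer value, while a salt-tolerant one (possibly the more hydrophobic or tryptophan-rich) can need less than that value in dilute cultures, so all five multiples could overshoot.

Replace that curve with a twofold dilution series for each analogue, about 0.4 to 100 µM, in a 96-well plate, using 100 µl of your actual medium at the cell density you treat for RNA. Follow OD and pick the dose that slows growth by about 20 to 30%, using the same criterion for every analogue.

Then treat 2 to 5 ml log-phase cultures at that dose, in three biological replicates. Around ten million cells gives ample RNA. Check the scale-up with one analogue first, since aeration and peptide adsorption differ between vessels. If the dose response is steep, grow a half dose too, freeze both pellets and extract only the one with the right growth. A 30 to 60 minute exposure captures direct responses, but keep your current timing if you need to compare with earlier analogues.

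Run the analogues in two batches of four, sharing an untreated control within each replicate day and including the parent peptide as a bridge. Use master mixes, a multichannel and 10 µl reactions, with technical duplicates if your replicates usually agree within 0.3 cycles.

Keep both reference genes and all three biological replicates. If peptide is still short, take only the most informative analogues through to qPCR.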